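On plain brain-heart infusion (BHI) agar, the fish bacterium Edwardsiella ictaluri strain CIP 81.96 grows as patches instead of separate colonies, and adding bovine liver catalase at 100 U/mL restores countable colonies. Choosing plain BHI agar because the organism grows well in BHI broth therefore gives you spots that you cannot count.

Catalase destroys hydrogen peroxide, so a possible explanation is that peroxide in the agar stops isolated cells from growing, while crowded cells protect one another. Alternatively, colonies may simply spread and merge, with no cells lost.

Use catalase agar to count this strain. It gives separate colonies, although whether it recovers every live cell isn't established. The handling below follows ordinary laboratory practice.

1. Cool autoclaved BHI agar to 45–50 °C and add fresh, filter-sterilized catalase (such as Sigma C1345) to 100 U/mL. A 2,500 U/mg powder requires 40 mg per litre.
2. Pour promptly, and store the plates cold and dark.
3. Spot tenfold dilutions and incubate overnight at 30 °C. Recheck at 48 hours for late colonies.
4. Calculate colony-forming units per millilitre as mean colonies per spot times the dilution factor, divided by the spot volume in millilitres.

On this agar, the strain's yellowish colonies distinguish it from at least some strains of Escherichia coli and Vibrio parahaemolyticus. For co-cultures, plate each organism alone to confirm that you can tell them apart. If you need selective agar, check its recovery against nonselective catalase agar, and try adding catalase first if it falls short.

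Whether the problem extends to other strains, agars, BHI batches, plating methods or stressed cells from tissue or water isn't established. To check, plate one dilution series of your material on equally dried plates from one agar batch, with and without catalase. Read them after overnight incubation and at 48 hours.

Plain BHI broth remains suitable for routine liquid culture of this strain.

For counting, let the paired plates decide. If both fail, check plate wetness, the dilution range and whether the enzyme still bubbles in hydrogen peroxide. If both give equal numbers of separate colonies, you can omit catalase for those conditions, rechecking with new lots or sample types. If only the plain agar gives patches, or it yields fewer colonies, use catalase.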